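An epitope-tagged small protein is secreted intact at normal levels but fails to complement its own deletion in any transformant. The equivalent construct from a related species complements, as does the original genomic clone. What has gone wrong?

Most likely the tag has inactivated the protein. Normal secretion and even correct localization don't guarantee activity, and on a small protein even a short epitope can cover a binding surface or block a terminus that must be free. Orthologs that replace each other need not tolerate the same tag, because they may differ in terminal length, packing, surface charge or processing.

The next possibility is an error in the coding sequence, either a cloning mutation shared by all the transformants or a wrong gene model or splice form if you used cDNA. Sequence the whole plasmid, compare it with the working genomic clone and any transcript data, and correct any differences. Less likely, if you changed the promoter or untranslated regions, the protein may be made at the wrong time or place, so restore the native ones.

The deciding experiment is to remove only the tag from the failing construct. Test several independent transformants beside the genomic clone and empty vector. Rescue convicts the tag, while continued failure points to the rest of the construct.

In parallel, try a shorter tag, or tag the genomic clone at the other end of the mature protein with a flexible linker of 5 to 15 residues, or in a poorly conserved loop. Align the two orthologs first, and stay clear of processing sites and cysteines. Test each for rescue, since all may fail. If none works, use the untagged protein and detect it with a peptide antibody or mass spectrometry. Keep the functional tagged ortholog for imaging, report it as a surrogate, and check its location against your untagged protein by fractionation and western blotting with compartment markers.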